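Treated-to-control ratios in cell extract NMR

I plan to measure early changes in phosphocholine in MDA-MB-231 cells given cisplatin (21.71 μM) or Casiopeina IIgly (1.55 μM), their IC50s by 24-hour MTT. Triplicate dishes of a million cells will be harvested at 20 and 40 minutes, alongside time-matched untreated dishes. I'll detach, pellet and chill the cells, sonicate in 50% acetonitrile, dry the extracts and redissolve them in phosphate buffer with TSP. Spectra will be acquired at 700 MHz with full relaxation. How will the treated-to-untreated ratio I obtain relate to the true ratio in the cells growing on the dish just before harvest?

The main concern is that metabolism continues during detachment and pelleting, which take a time comparable to the exposure. This would badly distort metabolites that turn over in seconds or minutes. Phosphocholine, however, is a large, charged, intracellular pool in these cells and turns over roughly on a scale of hours. A brief harvest should change it only modestly, and any proportional loss shared with the controls cancels.

That cancellation would fail if treated cells leaked more or were recovered less efficiently. A 20% error would require roughly a fifth more of the pool to be lost from treated dishes. The doses are IC50s at 24 hours, however, and substantial death, membrane failure or difference in cell number is unlikely within 40 minutes.

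Copper from Casiopeina could also broaden signals selectively in treated extracts. Yet a few millilitres of medium contain only roughly 5 nmol, most of which is discarded. The remainder is unlikely to affect the area of the trimethylammonium singlet, which is remote from the metal-binding phosphate. Full relaxation removes saturation bias, and extraction yield and TSP behaviour should be similar in both groups.

The measured ratio should therefore closely approximate the true ratio on the dish, even if absolute amounts are somewhat low. Keep the harvest brief and identical, normalize to cell amount, and integrate phosphocholine near 3.22 ppm separately from choline and glycerophosphocholine. The true ratio may well be near one this early, so small changes could be lost in the scatter.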